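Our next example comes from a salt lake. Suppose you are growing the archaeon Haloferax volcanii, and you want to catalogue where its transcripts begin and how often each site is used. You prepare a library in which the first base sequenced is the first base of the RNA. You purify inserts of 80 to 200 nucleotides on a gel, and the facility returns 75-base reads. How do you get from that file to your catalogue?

You begin by looking for 3′ adapter. Yes, the sizes say there should be none, but gels let short inserts through, and as many as half your reads may contain it. Align those end-to-end and you lose them. So clip the adapter, preserve the first base, and then align. Whatever still fails, shorten from the right until it matches exactly, going no lower than about fifteen bases. Call an insert short only if adapter follows it. Finally, tally starts separately for each insert length, because short and long inserts can point to different loci.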